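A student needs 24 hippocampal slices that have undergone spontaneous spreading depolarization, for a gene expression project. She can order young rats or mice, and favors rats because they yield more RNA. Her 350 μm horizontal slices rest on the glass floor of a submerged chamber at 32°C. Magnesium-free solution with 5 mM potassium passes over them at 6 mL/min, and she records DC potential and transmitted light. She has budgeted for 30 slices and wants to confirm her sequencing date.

**1. Will 30 slices supply her samples?**

They almost certainly will not, because the yield of spreading depolarization (SD) depends mainly on species and chamber. Submerged rat slices give little or none in this medium, although about three in four develop seizure-like events. Neither youth nor adding flow underneath fixes that. Mouse slices perfused only from above give SD about one time in five, so even mice would supply only around six samples on her present rig.

**2. What should she change, and how many slices will she need?**

She should order mice and raise the slices on a support that lets solution pass on both sides. Together these changes bring the expected yield to about four in five. Better oxygenation is the likely benefit of the extra flow, but this is unproven.

The number needed is the target divided by the yield. That is 24/0.8 = 30 on average, compared with 24/0.2 = 120 on the glass floor. She should add spares and confirm the yield in a pilot before fixing a date, since these rates have not been widely replicated. Keeping rats would require a true interface chamber, or focal potassium if evoked SD is acceptable.

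**3. How does she decide which slices go into the SD group?**

She should record from CA3 for the whole hour, because events take roughly 35 minutes to begin and about half of SDs never arrive in CA1. Bursting alone cannot qualify a slice, since both event types start that way. SD shows a shift of around −3 mV and brightening of around 15% that advances at 3–4 mm/min. A seizure-like event shows bursts above 1 Hz, a shift of around −0.7 mV and faint, nearly simultaneous brightening. She should draw thresholds from her own recordings and log both events for each sample. Otherwise, she could attribute seizure-driven expression to SD.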